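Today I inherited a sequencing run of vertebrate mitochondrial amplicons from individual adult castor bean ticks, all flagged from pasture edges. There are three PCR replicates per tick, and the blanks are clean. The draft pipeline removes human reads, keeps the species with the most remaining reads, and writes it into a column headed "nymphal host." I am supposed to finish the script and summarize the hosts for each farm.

Before polishing this, I should ask which meal those reads came from. Each adult fed as a larva and as a nymph, and DNA from the first meal can last in midgut cells through both molts. It may be detected about as often as the second. Sequencing changes none of that. Even when only one species appears, I could be seeing the larval host while missing the nymphal one, and read counts cannot tell me which.

I will rename the column "larval or nymphal meal, stage unresolved" and delete the rule that keeps only the top species. Two hosts stay if I can exclude cross-talk between samples. Three prompt a check for contamination or interrupted feeding.

For each farm, I will count each host once per tick, divide by all host detections, and report shares of detected meals. Naming nymphal hosts will take other evidence, such as nymphs removed from animals.

Laboratories disagree about how much carries over, so I will ask to run adults reared on two known bloods through this pipeline.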